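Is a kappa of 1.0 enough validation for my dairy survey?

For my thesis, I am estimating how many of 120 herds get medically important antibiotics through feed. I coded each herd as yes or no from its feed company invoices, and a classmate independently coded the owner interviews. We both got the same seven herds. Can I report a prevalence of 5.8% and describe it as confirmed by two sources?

Report it as a lower bound. Kappa measures agreement, and your sources share a blind spot. Veterinarians can sell premixes straight to farms, leaving no feed company invoice. Owners may leave out those same products, perhaps because a short course during an outbreak is easy to forget. You could have perfect agreement while finding only about half the herds. That fraction rests on little evidence and may differ in your area, so check it directly.

Ask all the clinics serving your 120 herds for their sales and prescriptions, including paper ones and any issued earlier that remained valid. Sort the prescriptions into filled by a mill, filled by a clinic and never purchased. Work backward from deliveries too, since a few may have no prescription. Then ask owners, "Did your vet supply anything to put in feed or milk, even for a few days?"

Your numerator is every herd with a purchase or reported use anywhere. Show unfilled prescriptions separately, and acknowledge that buying a drug does not prove it was given.

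If the clinics decline, write: "At least seven herds used these drugs in feed. Both sources may miss products supplied directly by veterinarians, so the true number may be higher."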